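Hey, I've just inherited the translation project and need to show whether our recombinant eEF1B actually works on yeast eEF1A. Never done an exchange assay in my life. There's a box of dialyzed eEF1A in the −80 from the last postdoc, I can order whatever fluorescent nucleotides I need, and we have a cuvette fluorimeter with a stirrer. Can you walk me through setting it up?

Load eEF1A with mant-GDP, chase with unlabeled GDP, and see whether eEF1B speeds the fluorescence drop. Yeast eEF1A releases GDP within seconds to tens of seconds unaided, so work cold and inject while recording.

- Thaw and spin the eEF1A. Use 50 mM Tris pH 7.5, 100 mM KCl, 5 mM MgCl2, 1 mM DTT and 10% glycerol at about 10 °C.
- Excite at 355 nm and read at 440 nm. Add 1 µM eEF1A to 1 µM mant-GDP with stirring, and wait for the rise to plateau.
- Inject GDP to 200 µM, sampling every 0.2 seconds or so. This gives your basal rate.
- Repeat with eEF1B premixed into the chase, at 10, 30 and 100 nM final. Your prep must contain the catalytic alpha subunit.
- Fit exponentials to triplicates. A rate that rises with eEF1B, but not with its storage buffer, shows that it works.

If the signal is small, excite at 280 to 295 nm so that tryptophan FRET picks out bound nucleotide. If there is still no chaseable signal, suspect the old eEF1A, which keeps poorly without glycerol, and try another batch before judging eEF1B. If the drop finishes during mixing, use less eEF1B, or borrow a stopped-flow if even the basal rate is too fast.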